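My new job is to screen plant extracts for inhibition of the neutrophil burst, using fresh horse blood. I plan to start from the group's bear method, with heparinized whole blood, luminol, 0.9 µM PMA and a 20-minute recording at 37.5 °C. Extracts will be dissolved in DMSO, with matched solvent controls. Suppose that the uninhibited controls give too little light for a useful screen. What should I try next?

Before altering any reagent, I should notice that "too little" would be a verdict reached at a moment chosen for another creature. A process that starts late or runs slowly shows almost nothing at such a moment, however much it eventually delivers. Microbiologists can be fooled this way by sulfonamide plates, where the cleared zone is empty after the usual two days, yet resistant colonies emerge within a week.

My dim controls would be that empty zone. I might discard good reagents or abandon a workable source of blood, and any extract that just slowed the burst could pass for a strong inhibitor.

So the first thing to change is the recording length. Bears reach maximum light in about 10–15 minutes, but horse blood with this stimulus needs about 50–60, and the reason isn't known. I will leave the mixture alone, keep it dark and warm, and measure every 5 minutes for no less than 90, beside a tube without PMA. The horse figure is provisional and my solvent could shift it, so I will look for a clear decline in the controls, and run longer if their highest values come at the end.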